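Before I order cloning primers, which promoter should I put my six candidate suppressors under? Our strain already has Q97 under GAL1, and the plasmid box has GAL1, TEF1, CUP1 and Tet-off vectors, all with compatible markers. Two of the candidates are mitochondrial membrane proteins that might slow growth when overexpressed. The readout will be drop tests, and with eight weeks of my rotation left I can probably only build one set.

Use GAL1 for all six. The candidates stay off while you transform and grow cells on glucose, so the mitochondrial proteins can't select for low expressers, then come on strongly alongside Q97. A second GAL1 promoter on a CEN plasmid rarely dilutes induction enough to matter.

1. Design primers with ends that fit your other vectors too, if they share a polylinker. Leave the mitochondrial proteins untagged, since tags can disrupt targeting.
2. Transform each construct into both the Q97 strain and a short polyQ or no polyQ strain, which will reveal any growth cost masking rescue.
3. Include empty vector and a GAL1-driven neutral protein as a control for promoter competition, plus GAL1-HSP104 as a positive control if available.
4. Grow three transformants each in selective raffinose or lactate, and shift half of each culture into 2% galactose overnight. Spot fivefold dilutions of both sets from an OD600 of 1 onto 2% glucose and 2% galactose. Photograph after two to four days at 30°C.
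5. Score mainly the preinduced set against identically treated vector. Q97 aggregates within hours, so a real suppressor spotted directly may give only scattered colonies. Count those against vector too.
6. Check that any rescued strain still makes as much Q97, and retransform to exclude escapers.

Tet-off is better if you need the suppressor present before Q97 or want to adjust its dose, so it's my fallback if a mitochondrial candidate proves toxic. CUP1 is adjustable but leaky, and TEF1 suits only harmless genes.

Allow three weeks for cloning and sequencing and two for drop tests, which leaves time to move one or two inserts.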